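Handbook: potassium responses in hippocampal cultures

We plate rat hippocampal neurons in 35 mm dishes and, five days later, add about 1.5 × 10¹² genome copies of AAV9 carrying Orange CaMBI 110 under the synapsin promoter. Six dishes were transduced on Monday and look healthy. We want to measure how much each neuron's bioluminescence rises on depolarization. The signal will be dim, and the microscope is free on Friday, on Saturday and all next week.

1. Book Friday, day 4 after transduction. Overexpressed CaMBI gathers into fluorescent puncta, and affected neurons emit little bioluminescence and stop responding. At this dose, aggregation can be extensive by Saturday.
2. Transduce backup cultures on staggered dates. Each then has its own day 4, whereas spare Monday dishes only get older.
3. Count punctate cells under high-magnification fluorescence daily from Thursday. The timing rests on limited observations, so your counts decide. Record once fluorescence is diffuse and a sister dish's bioluminescence rises with potassium.
4. If light is weak, look before waiting. Faint, diffuse cells may need another day. Punctate cells call for a fresh culture imaged earlier or given less virus.
5. Gain signal at the microscope, where it costs no expression time. Use 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures. Stimulate with about 30 mM final potassium.
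6. Exclude punctate cells before viewing responses, and report their fraction. Their flat traces would lower the mean.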